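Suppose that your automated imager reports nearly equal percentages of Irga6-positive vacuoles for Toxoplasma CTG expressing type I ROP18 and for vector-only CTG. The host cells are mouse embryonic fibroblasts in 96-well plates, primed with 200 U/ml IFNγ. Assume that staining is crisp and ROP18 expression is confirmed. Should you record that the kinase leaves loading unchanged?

This reading is expected even when ROP18 works. Priming at 200 U/ml masks its effect on CTG vacuoles in these cells, and the deficit emerges only below around 3 U/ml.

Rerun the plate with 0.3 U/ml wells beside the original dose, including kinase-dead ROP18-D394A as well as the vector control. Set the software to export Irga6 intensity for each vacuole, about 40 per condition, together with the positive fraction. A threshold alone overlooks vacuoles that lose protein but stay above the cutoff. Base your recorded verdict on the intensities at 0.3 U/ml.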